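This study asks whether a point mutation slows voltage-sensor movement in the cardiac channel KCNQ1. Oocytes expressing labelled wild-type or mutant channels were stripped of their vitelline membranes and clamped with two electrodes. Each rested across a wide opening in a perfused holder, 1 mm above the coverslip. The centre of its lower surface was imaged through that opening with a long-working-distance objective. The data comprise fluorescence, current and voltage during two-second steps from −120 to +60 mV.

The natural first approach is to fit the fluorescence directly, taking the electrode voltage as the potential at the imaged membrane. That approach is appropriate here. It fails when the observed membrane lies against glass, because the thin saline cleft resists charging current and a conductive polymer cushion is needed to hold it open. In this chamber, the observed surface has a millimetre of flowing solution beneath it. No coating or cleft correction is called for, and the analysis will proceed as follows.

1. We will inspect the voltage records and exclude cells that miss the commanded level or develop unstable leak, using criteria fixed before genotypes are revealed.
2. We will subtract background, correct bleaching from the baseline trend and average repeated sweeps. Signals will be expressed as ΔF/F₀, where F₀ is the fluorescence before the step.
3. Starting once the measured voltage has settled, we will fit F(t) = F∞ + A·exp(−t/τ), where F∞ is the final level, A is the amplitude and τ is the time constant. If residuals show systematic structure, we will use two components for both constructs.
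4. We will interpret only time constants several times longer than the clamp and detector response times. Components too slow to level off within the pulse will be marked as poorly constrained.
5. We will plot end-of-pulse fluorescence against measured voltage and fit one or two Boltzmann components as needed. This will help distinguish a shift in voltage dependence from a general slowing.
6. We will compare log τ between constructs at matched voltages, treating each oocyte as one replicate and accounting for its batch. We will repeat the comparison relative to each construct's midpoint.

The report will give mutant-to-wild-type ratios of time constants with confidence intervals, alongside representative fits and their voltage traces.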